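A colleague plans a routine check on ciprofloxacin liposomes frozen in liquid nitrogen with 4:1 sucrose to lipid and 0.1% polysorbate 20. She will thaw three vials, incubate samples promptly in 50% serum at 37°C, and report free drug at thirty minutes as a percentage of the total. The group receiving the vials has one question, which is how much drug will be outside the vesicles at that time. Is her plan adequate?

Reporting cumulative free drug has one flaw, which is that it lumps an initial burst together with gradual release. That matters when comparing rates, because polysorbate 20 added before freezing mainly frees drug at the outset, while freeze-thaw roughly halves early release of the remainder.

Here, however, the recipients want only the amount free at thirty minutes. Drug from either source counts, and subtracting the starting value would understate the answer. She should proceed as planned and report 100 × free drug/total drug at thirty minutes, without correction.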